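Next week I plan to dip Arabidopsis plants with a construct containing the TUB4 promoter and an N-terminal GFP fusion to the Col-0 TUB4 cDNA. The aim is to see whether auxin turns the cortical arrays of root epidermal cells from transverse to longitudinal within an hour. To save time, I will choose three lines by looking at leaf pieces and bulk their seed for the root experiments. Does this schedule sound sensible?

Postpone the dip long enough to put T166A into the tubulin. Your present fusion would pass the leaf screen and then give diffuse fluorescence in roots, where wild-type GFP-TUB4 is poorly incorporated. Alanine in place of the phosphorylation site Thr166 lets it label root arrays strongly.

Count to residue 166 from TUB4's own methionine, make the change and sequence it. Retain the native promoter, for which about 1.5 kb suffices, because boosting expression with 35S weakens seedlings.

Drop the leaf screen as well. Inspect the root epidermis in ten or so independent lines, with the original fusion as a comparison if possible. Rank them by low haze and by filaments crossed per micrometre of a line spanning the cell, then confirm the filaments by tubulin immunostaining.

Before bulking seed, check that roots elongate like untransformed ones, without extra skewing or twisted cell files. The evidence for normal growth is descriptive, and normal dynamics are unconfirmed, so verify the speed of reorientation with an unrelated marker.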